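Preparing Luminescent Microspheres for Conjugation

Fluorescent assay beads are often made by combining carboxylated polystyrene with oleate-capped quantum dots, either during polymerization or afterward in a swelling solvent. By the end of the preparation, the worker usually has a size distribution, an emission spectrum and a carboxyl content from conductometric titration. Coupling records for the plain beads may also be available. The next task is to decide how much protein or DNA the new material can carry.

A titration counts every acid group that protons can reach, including those inaccessible to an amine. The distinction matters because the dots, although hydrophobic, collect at the bead surface. They probably bind and block its carboxyls while their oleate contributes further titratable groups. The total can thus rise as usable sites disappear, and records for plain beads miss the loss too.

Capacity must be measured on the loaded material. Use a reporter that can be attached, released and read in solution, away from the beads' scattering and absorbance. Process replicates of loaded and plain beads together.

1. Activate a known mass, about 5 mg, for one hour with excess EDC/sulfo-NHS in MES at pH 5.
2. Move the beads to phosphate at pH 8 and incubate overnight with N-APPA, an amine bearing a pyridyl disulfide. Include a higher dose to verify saturation.
3. Wash out free reporter and treat with about 4 mM TCEP for 45 minutes.
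4. Centrifuge, wash twice and combine these three supernatants. Measure the liberated 2-thiopyridone at 343 nm.
5. Calculate capacity in nmol/mg as 10⁶AV/(εlm). Here A is blank-corrected absorbance, V is pooled volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is path length in cm and m is bead mass in mg.

A sample without EDC reveals adsorbed reporter, and beads swollen without dots reveal solvent effects. Electron microscopy, where available, shows where the dots lie. Regard the measured capacity as an upper limit for proteins and DNA, whose inputs need their own optimization.

For provisional planning, allow about one-third of the plain beads' capacity after swelling, and up to two-thirds when dots are added during polymerization. These estimates rest on narrow evidence from non-crosslinked beads and cannot replace the assay. Beads containing molecular dyes, or dots buried before carboxylation, may escape the loss.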